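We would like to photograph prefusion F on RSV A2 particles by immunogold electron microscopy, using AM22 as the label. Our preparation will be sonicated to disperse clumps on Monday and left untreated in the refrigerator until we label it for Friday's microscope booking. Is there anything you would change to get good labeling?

F on unfixed virions refolds spontaneously and irreversibly, so sonicated, four-day-old A2 will probably barely bind AM22. Harvest around 60 hours after infection, cold and without sonication, and label that day. Otherwise, fix it fresh with about 0.05% formaldehyde for 12–24 hours at room temperature, dialyze into high salt and store at −80 °C. Too little fixative allows decay, and too much destroys binding. That concentration rests on limited evidence, so test a series by ELISA for retained AM22 and motavizumab binding. Verify inactivation separately.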